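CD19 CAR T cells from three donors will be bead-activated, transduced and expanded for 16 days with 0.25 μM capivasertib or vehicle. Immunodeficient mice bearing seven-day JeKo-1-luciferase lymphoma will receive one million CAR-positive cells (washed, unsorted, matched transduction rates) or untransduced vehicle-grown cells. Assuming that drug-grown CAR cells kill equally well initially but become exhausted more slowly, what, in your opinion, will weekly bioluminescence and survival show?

The groups receive equal numbers of CAR-positive cells and, with matched transduction, similar numbers of CAR-negative cells. There is no drug-grown untransduced arm, so one might ask whether capivasertib could promote killing that bypasses the CAR. For that to explain a benefit, the drug would need to give those cells substantial, lasting activity against JeKo-1. AKT inhibition during expansion tends to restrain effector differentiation and preserve memory-like cells, and it supplies no new recognition of the tumour. The drug is washed away, and both products carry the same donors' alloreactive T cells, whose contribution should be small beside CD19-directed killing. I would not expect this to alter the comparison.

What matters is how long the CAR cells keep working. One million cells against an established, fast-growing lymphoma must expand and kill repeatedly, so slower exhaustion should become visible after the first round of tumour reduction.

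In mice given untransduced cells, bioluminescence should climb steadily, and these animals will reach their endpoint first, probably within several weeks. Both CAR groups should show a similar fall or plateau for roughly the first one to two weeks. The curves should then separate, with earlier regrowth after vehicle-grown cells and deeper, longer suppression after drug-grown cells. The size of the gap will vary by donor, and cures are not assured. I expect survival to be longest with capivasertib-grown CAR cells, intermediate with vehicle-grown CAR cells and shortest with untransduced cells.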